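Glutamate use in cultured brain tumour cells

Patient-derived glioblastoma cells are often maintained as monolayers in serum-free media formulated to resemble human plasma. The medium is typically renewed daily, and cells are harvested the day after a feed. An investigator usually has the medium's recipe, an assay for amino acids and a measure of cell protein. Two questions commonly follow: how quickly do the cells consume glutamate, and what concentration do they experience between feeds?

Both answers depend on the first few hours. Physiological medium supplies only about 100 µM glutamate, and these cells, like astrocytes, can capture it through SLC1A2 and process it with glutamine synthetase. An established monolayer can exhaust it within about 3 hours. A comparison of fresh and 24-hour medium then records the amount supplied and understates the uptake rate about eightfold or more. A straight line between those samples also greatly exaggerates exposure.

When measurements are unavailable, sketch 100 µM at feeding, an interpolated 30 to 60 µM at 1 hour, and the assay's floor from 3 hours onward. Cells harvested the next day have probably had little external glutamate for 21 hours.

The rate is measured in six steps.

1. Keep the usual density and volume, and prepare cell-free wells alongside the cultures.
2. Sample both at 0, 0.5, 1, 2, 3, 6 and 24 hours. Assay glutamine as well, since its release is consistent with conversion of some glutamate.
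3. Correct for cell-free changes and fit the early, approximately linear decline. An interval ending in exhausted medium yields only a lower bound.
4. Confirm that several fitted points lie well above the detection limit and that omitting the last barely moves the slope. If either check fails, sample earlier or increase the volume.
5. Multiply the fall in µM per hour by the volume in mL, and divide by protein in mg, to obtain nmol per hour per mg. Compare treatments within this window.
6. Divide the starting concentration by the hourly fall to estimate depletion time, which scales roughly with medium volume per cell.

The 3-hour estimate rests on limited evidence, and findings across laboratories are mixed, so verify it with this time course. Sparse cultures, larger volumes and spheroids may behave differently, while serum-grown lines in conventional media can release glutamate.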